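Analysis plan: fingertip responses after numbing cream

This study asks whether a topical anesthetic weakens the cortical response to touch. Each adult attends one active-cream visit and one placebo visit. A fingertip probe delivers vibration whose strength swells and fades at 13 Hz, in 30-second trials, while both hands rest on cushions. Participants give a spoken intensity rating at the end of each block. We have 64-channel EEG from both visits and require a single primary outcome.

The primary outcome will be the sum of baseline-corrected amplitudes at 13, 26 and 39 Hz, as is conventional. The response to vibration need not be sinusoidal, so its fundamental alone could understate it.

Summation would be unsafe if participants were continuously rating a very slow modulation, around 0.1 Hz, because the task can create harmonic peaks of its own. Those would have to survive a no-rating control before being counted. Our modulation is far faster, the hands are at rest, and judgments follow the block. No additional control is therefore required.

We will reject trials with artifacts, apply an average reference, and average the remaining waveforms by participant and visit. Each 30-second average will be Fourier transformed without padding. At each of the three frequencies, we will subtract the mean amplitude of bins two through eleven on either side. The three corrected values will be added and averaged over a predefined centroparietal cluster opposite the stimulated hand.

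We will compare visits with a paired t test and report the mean difference with its 95% confidence interval.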